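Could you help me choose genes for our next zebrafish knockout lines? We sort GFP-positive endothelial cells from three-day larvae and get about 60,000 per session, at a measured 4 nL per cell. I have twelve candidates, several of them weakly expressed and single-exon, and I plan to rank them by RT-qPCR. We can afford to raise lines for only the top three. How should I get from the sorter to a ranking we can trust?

Your ranking depends on removing genomic DNA, which your single-exon assays cannot distinguish from cDNA. Leftover DNA could earn a silent gene a knockout line.

1. Use RNeasy Plus Micro. At low input, its gDNA Eliminator column alone removes nearly all DNA. RNAqueous Micro sounds safer because it includes DNase, but it can leave more, and some can survive a second digest. This preference rests on limited whole-embryo evidence, so test it on your cells.

2. Sort directly into lysis buffer, keeping the sorted volume at or below the buffer volume. Maximum cells equals buffer volume divided by volume per cell, so 350 µL accepts 87,500 of yours. Use more buffer for larger sorts.

3. At your real input, prepare about five pilot extractions with the column and five without. Split each eluate and treat half with a heat-labile, double-strand-specific DNase such as Heat&Run, which needs no cleanup.

4. Run qPCR on 2 ng of each RNA without reverse transcription, alongside no-template controls. Target a reference gene, using primers that amplify genomic DNA, and a multicopy repeat. The repeat's abundance exposes residue that the gene assay misses. Within each assay, the fraction of DNA remaining is approximately 2^(Cq untreated − Cq treated).

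5. If only a weak repeat signal remains, further digestion is optional. If the reference gene also amplifies, add the digest and retest.

6. Check yield and integrity by high-sensitivity capillary electrophoresis, aiming for a score of at least 8. That score mainly reflects ribosomal RNA, so also assay both ends of one transcript in oligo-dT-primed cDNA. Look for Cq(5′) − Cq(3′) of about one cycle or less, depending on the assay.

Then rank your candidates using RNA prepared by the procedure that passed. Repeat the pilot if you change tissue or input, since larger samples may saturate the column.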